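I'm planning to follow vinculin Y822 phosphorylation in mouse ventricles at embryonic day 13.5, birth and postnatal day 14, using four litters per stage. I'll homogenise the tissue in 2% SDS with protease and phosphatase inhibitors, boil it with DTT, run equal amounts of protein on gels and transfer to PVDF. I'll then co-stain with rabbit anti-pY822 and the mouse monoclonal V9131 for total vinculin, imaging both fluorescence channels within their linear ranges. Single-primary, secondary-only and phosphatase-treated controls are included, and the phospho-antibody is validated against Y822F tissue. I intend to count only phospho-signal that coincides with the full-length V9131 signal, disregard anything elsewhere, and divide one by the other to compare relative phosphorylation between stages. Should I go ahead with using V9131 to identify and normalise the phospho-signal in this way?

Your ratio depends on V9131 reporting the same protein, with the same efficiency, at all three ages. Several threats to that are already covered. Hot SDS should extract vinculin well even as it becomes more firmly anchored in maturing junctions. Endogenous mouse IgG will vary with age and can bind your anti-mouse secondary, but DTT reduces it to chains that run far below vinculin, and your secondary-only control would show any remainder.

The antibodies could also hinder each other, or phosphorylation could weaken V9131 binding. Your single-primary controls test the first possibility. The phosphatase treatment tests the second, since the V9131 signal should rise if it had been missing enough protein to distort the denominator. Together with the Y822F validation, it also makes an unrelated phosphoprotein at the same position unlikely.

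What those controls leave open is that the ventricle changes which form of vinculin it makes. Heart muscle expresses metavinculin, a splice form with 68 extra residues in the tail, and I would expect its share to rise with maturation. V9131 recognises both forms, and Y822 lies before the insert, so both can carry the phosphorylated site. Metavinculin could therefore pass every specificity control you have. If the bands merge, you could be comparing mostly vinculin in the embryo with a mixture at day 14, and any difference in their phosphorylation would look like a developmental change in vinculin itself. If they are resolved, your rule handles this properly, because you can exclude the upper band from both channels. Ignoring cleavage fragments is likewise sound for a claim about the full-length protein.

So yes, go ahead with V9131. Just run a gel that clearly separates vinculin, at about 116 kDa, from the slower metavinculin band, and measure the same vinculin-only region in both channels at every stage. I am fairly confident that this will give you a sound comparison of relative Y822 phosphorylation across the three ages.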